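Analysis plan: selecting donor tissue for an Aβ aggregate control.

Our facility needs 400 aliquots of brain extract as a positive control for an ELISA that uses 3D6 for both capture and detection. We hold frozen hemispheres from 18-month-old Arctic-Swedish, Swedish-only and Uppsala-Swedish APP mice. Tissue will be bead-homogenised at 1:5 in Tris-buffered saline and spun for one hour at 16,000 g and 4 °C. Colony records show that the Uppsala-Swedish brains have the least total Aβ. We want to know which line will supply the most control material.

Candidates will be chosen by plaque compactness and spin force together, because total Aβ can rank them backwards. Dense plaque cores mostly sediment at 16,000 g. Diffuse plaques appear to break up during homogenisation into large fragments that stay in the supernatant. Uppsala-Swedish Aβ aggregates rapidly and forms loose deposits, so this line is our leading candidate despite having less total Aβ and probably fewer small oligomers.

1. We will hold the buffer, bead settings, spin and antibody pair constant. Published rankings will count only if their conditions are comparable.
2. We will prepare pilot extracts from each line and record the supernatant volumes. Each supernatant will be split, and one part will be spun at 100,000 g.
3. Both parts will be assayed in dilution series. The sedimentable share is 1 − C100/C16, where C100 and C16 are the concentrations after the faster and slower spins.
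4. Lines will be ranked by 16,000 g supernatant volume multiplied by the dilution factor that reaches our target signal. The highest score determines the donor.
5. If its sedimentable share is high, we will handle the extract as a suspension, mixing while dispensing and avoiding further clarification. We will check that the first and last aliquots agree and that the signal survives freezing. Long-term stability will be tested separately.

If the specification changes to aggregates that remain soluble at 100,000 g, we expect the ranking to reverse in favour of the two lines with dense plaques. A change of antibody will also require a new pilot, since mAb158, for example, can stain diffuse deposits poorly while still recognising aggregates in extracts.

The evidence for this ranking is limited, and release from plaques is an unproven explanation, so our own pilot will decide. We will not report a strong 16,000 g signal as evidence of abundant small oligomers.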